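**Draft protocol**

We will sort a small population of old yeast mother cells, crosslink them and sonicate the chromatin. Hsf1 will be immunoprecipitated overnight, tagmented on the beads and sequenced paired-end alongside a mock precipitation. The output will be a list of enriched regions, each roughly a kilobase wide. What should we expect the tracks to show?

**Comments**

Cutting DNA again after capture can spoil an analysis that needs fragment ends to flank the protein. Tn5 mixes the strands' 5′ ends, probably by retaining cut pieces, and broadens peaks, which is why strand-based site calling is better served by ligation.

Your output, however, is kilobase regions, and your material is scarce. Tagmentation is a reasonable choice in exactly those conditions. Expect broad mounds of coverage over bound regions, which are all that your list requires.

1. Tagment on the beads as drafted.
2. Wash, reverse crosslinks, amplify and sequence.
3. Call enriched regions from fragment coverage against the mock.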